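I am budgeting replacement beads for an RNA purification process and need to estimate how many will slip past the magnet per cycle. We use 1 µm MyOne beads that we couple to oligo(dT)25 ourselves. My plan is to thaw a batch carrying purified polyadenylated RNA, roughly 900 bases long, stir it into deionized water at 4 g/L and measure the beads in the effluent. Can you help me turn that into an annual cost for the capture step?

Change the test liquid first, or your budget could be far too low. In deionized water your loaded beads will build clusters of several micrometres within minutes despite stirring, and a high concentration speeds this up. Clusters escape a magnet less often than individual beads do. Although salt would normally be expected to encourage sticking, these beads remain separate in stirred high-salt lysis/binding buffer with SDS.

For each litre, use 21.20 g LiCl, 15.76 g Tris-HCl and 10.0 g SDS, adjusted to pH 7.5. Freezing clumps the beads even in this liquid, and a stirrer cannot be relied on to separate them. Give each 0.4 L batch 1 minute of probe sonication at 52.3 kW/m³ after thawing and before every test. That dose could damage bound RNA, so use an expendable batch.

Check the diameter in buffer, then run the stirred feed at your process flow. Divide the escaped bead mass by the mass fed. Multiply that fraction by grams per cycle, cycles per year and price per gram, and budget that amount for the capture step.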